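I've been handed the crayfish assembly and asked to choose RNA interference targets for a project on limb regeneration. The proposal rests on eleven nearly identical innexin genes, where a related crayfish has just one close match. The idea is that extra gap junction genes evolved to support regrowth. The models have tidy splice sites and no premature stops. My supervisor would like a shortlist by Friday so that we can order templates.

A quick shortlist would treat eleven annotations as eleven crayfish paralogs, and could commit us to months of knocking down a gene that belongs to an integrated virus. Large DNA viruses can carry spliced, intact innexins, so the tidy models settle nothing.

What I need is the extent of the repeat. I'll align the flanks and extend their consensus to both ends, allowing hundreds of kilobases and aiming for three loci throughout. Then I'll use profile searches to look for viral polymerase, capsid and envelope genes.

Next I'll map it back and divide nonoverlapping matched length by consensus length. If I get about eleven, with around twenty-two host junctions, I may be looking at one viral gene counted eleven times. I still have to place each innexin inside a copy, and screen the relative too.

I don't know how likely this is, since the evidence for it is limited. Any viral copies will be reported separately, and unclear fragments will stay unresolved. I'll draw targets from the host genes and tell my supervisor whether an expansion remains.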